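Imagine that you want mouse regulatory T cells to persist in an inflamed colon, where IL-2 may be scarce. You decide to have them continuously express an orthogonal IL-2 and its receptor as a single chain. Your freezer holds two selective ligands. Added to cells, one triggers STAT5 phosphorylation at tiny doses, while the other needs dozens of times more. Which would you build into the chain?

Build both, and tentatively bet on the weaker. Once tethered, the potent ligand can leave cells looking starved. High local concentration promotes binding, but tells you nothing about how long the receptor lasts. Receptor loss is an unproven explanation, and the evidence is too narrow to say weaker always wins. So try each ligand on several linkers, remove IL-2, and run fed and starved controls. Pick the construct whose reporter-positive fraction rises by the largest factor between days one and five, then verify with Bcl-2 and dye dilution.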